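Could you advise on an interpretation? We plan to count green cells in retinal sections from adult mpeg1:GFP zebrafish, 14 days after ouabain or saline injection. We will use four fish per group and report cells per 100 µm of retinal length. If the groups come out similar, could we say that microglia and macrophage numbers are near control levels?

Changes in retinal thickness would distort counts per area, but you are dividing by length. A subtler issue is recognising cells by a signal that they may lack in injured tissue, since unlabelled cells then appear to be absent. That happens 24–72 hours after this lesion, when mpeg1:mCherry misses many apparent macrophages and counting requires the leukocyte marker L-plastin, checked with Mpx and H&E.

The error needs unlabelled cells to be present at fixation, however. By 14 days, mpeg1:GFP overlaps completely with L-plastin, so there is no hidden population to disguise an excess. Count the GFP-positive cells in three or four non-adjacent sections per fish, and read similar counts as similar numbers, within the precision that four fish allow.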